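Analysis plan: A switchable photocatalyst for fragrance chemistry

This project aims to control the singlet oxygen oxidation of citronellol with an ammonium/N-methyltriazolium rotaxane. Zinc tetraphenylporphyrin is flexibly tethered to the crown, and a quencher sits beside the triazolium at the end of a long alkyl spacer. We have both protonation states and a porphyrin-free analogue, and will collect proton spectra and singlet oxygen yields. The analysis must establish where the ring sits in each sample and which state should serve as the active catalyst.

First, determine what the porphyrin can touch by folding in each state. An extended drawing places it far from the triazolium and quencher before deprotonation. Yet electrostatics and π-stacking probably make that dication the more compact form, with the porphyrin already near both. Shuttling would then loosen the contact.

We therefore predict that base will move N–CH₃ downfield by around 0.6 ppm, as lost porphyrin shielding exceeds added crown shielding. Requiring the customary upfield change would make us reject correctly switched samples.

Second, we will locate the ring from other signals. Our criteria are changes near +1.5 ppm for the triazolium C–H, +0.7 ppm for the CH₂ next to the triazolium and −1.2 ppm for the CH₂ groups on either side of the ammonium.

Third, we will deprotonate the porphyrin-free analogue, expecting its methyl to go upfield. Movements of 0.1–0.4 ppm at catalyst protons distant from either station will count as further signs of folding.

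Fourth, because quenching depends on geometry, we will repeat CREST/GFN-xTB conformer searches for each state. Closed, half-open and open structures will all be carried forward, classified by solvent-accessible surface area and contacts at zinc.

Fifth, we will order them by G = E(gas, DFT) + G(thermal) + ΔG(solvation), as thermal and solvent contributions can change which is favored. Each population will be exp(−ΔG/RT) divided by the sum over that state's conformers. The populated structures must explain the NMR changes before we use their distances.

The active state will be chosen from measured singlet oxygen yields. Moving the ring toward the quencher may raise the yield, whereas a much shorter spacer could leave both states quenched. Support for folding comes chiefly from implicit-solvent modeling of one macrocycle family, so our controls and yield measurements will take precedence over these predictions.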